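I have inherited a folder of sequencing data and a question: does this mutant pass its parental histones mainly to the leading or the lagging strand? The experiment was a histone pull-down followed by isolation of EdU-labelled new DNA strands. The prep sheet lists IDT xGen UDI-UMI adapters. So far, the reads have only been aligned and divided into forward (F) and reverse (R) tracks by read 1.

My answer hangs on those adapters. In SCAR-seq they reportedly read out the nascent strand's complement, so the familiar (F − R)/(F + R) would have me name the wrong strand. I will multiply it by −1, once, giving (R − F)/(R + F). Positive values to the right of initiation zones will then mean leading bias.

Because the claim comes from a methods note without a direct adapter comparison, I also need an identically prepared control. H4K20me2 in MCM2-2A cells must come out favouring the leading strand, or my sign is backwards.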